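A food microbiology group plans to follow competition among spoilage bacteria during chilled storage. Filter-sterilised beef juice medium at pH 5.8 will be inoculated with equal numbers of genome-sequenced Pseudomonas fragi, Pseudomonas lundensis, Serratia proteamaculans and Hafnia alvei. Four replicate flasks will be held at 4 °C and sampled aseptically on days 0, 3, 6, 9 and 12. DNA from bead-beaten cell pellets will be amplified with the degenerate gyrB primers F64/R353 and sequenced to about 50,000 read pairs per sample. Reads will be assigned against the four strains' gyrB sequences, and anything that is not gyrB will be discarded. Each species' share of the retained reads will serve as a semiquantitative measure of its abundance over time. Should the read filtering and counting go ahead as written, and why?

What could I lose by discarding everything that is not gyrB? Degenerate gyrB primers can also amplify its paralogue parE, and discarding those reads could undercount an organism that is recovered mainly through that gene. Is that likely here? All four strains are Gammaproteobacteria, a group these primers suit, and each carries a single gyrB. I would expect each to be represented by its true target, so removing any parE reads keeps the count on the same gene throughout.

Could I confuse the two genes, or the two Pseudomonas species? The genomes are sequenced, parE is well diverged from gyrB, and gyrB separates close relatives much better than 16S rRNA does. Assignment against four known references should be straightforward.

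Might the filter hide other members of the community? That would concern me in real meat, but this medium is filter-sterilised, the inoculum is defined and sampling is aseptic. I have no particular reason to expect a fifth organism.

What about unequal extraction or amplification? Bead beating should lyse these four Gram-negative species well. Primer preferences may shift their shares, but the same templates and primers are used throughout, so that bias should be broadly consistent over time. Residual DNA from dead cells and extra gene copies in growing cells could also blur the numbers, but the group claims only a semiquantitative measure. A falling share means losing ground to the others, which is what a competition experiment asks.

Would enough reads survive? Even if half were discarded, 50,000 × 0.5 leaves 25,000 pairs, and a species at 1% would contribute 25,000 × 0.01 = 250. That is ample, and four flasks will show how reproducible the trends are.

So would I change anything? No, I would go ahead with the filtering and counting as written. I expect it to track the main shifts in relative abundance, and I am fairly confident of that.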